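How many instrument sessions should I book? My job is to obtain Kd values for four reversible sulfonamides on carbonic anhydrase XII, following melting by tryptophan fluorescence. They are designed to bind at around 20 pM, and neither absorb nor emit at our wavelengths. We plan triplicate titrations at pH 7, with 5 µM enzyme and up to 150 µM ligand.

Optical interference would be the obvious concern, but these compounds are invisible to the instrument. What affects my booking is that extremely tight complexes must equilibrate during a timed scan. When exchange lags behind heating, equilibrium fits can be biased identically in every replicate.

On isoform IX, picomolar binders can leave Tm flat beyond 1:1 although theory predicts a rise, perhaps through slow release. I can only suspect this for XII, but fitting such a plateau would understate our affinities.

I'll book two sessions. The first covers pH 7, with carefully measured active enzyme, dense sampling from 0.5 to 2 equivalents, and a few higher doses. Rising curves get the normal fit. For any that level off at one equivalent, I'll anchor a ligand-depletion model on the ligand-free Tm and first saturated point only. The second session weakens binding at pH 5, and needs its own unfolding parameters. After correction for the sulfonamide and zinc-water pKa values, the two intrinsic Kd values should agree within about twofold before I rely on them.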